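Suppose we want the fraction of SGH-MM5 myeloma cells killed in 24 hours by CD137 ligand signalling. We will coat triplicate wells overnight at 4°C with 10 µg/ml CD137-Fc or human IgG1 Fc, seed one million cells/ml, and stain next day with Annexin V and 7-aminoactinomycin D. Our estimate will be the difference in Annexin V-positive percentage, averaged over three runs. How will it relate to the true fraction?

Immobilised CD137-Fc crosslinks CD137 ligand on the myeloma cells, while the Fc wells measure death from culture and handling. Annexin V labels both early apoptotic cells and those that have progressed to take up 7-aminoactinomycin D, so counting all Annexin V-positive cells captures both stages. Over 24 hours, most dying cells should still be intact enough to count.

We might wonder whether the Fc coat itself changes survival, since myeloma cells can carry Fc receptors. However, both sets of wells present immobilised Fc, so any such effect is largely shared and is removed by the subtraction. Equal coating masses give somewhat more Fc molecules in the control, roughly up to twice as many. For that to matter, Fc would need to have a strong effect on survival that also changed steeply over this narrow range. Nothing here suggests that, and Fc is the appropriate control for isolating the CD137 portion.

The subtraction gives the extra deaths as a share of all cells. For illustration, 40% positive with CD137-Fc and 10% with Fc means that signalling killed an additional 30% of the population, equivalent to a third of those that would otherwise have survived.

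Our estimate should therefore be close to the true fraction killed by CD137 ligand signalling in 24 hours, within the ordinary variation among the three runs.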